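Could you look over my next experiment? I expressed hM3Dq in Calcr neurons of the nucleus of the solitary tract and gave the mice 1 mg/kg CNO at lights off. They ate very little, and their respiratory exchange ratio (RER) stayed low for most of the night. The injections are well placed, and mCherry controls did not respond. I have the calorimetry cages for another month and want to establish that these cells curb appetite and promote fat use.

Spend that month finding a gentler dose. At 1 mg/kg, CNO can drive brainstem neurons hard enough to cause a torpor-like state, and a cold, metabolically suppressed mouse also eats little and runs on fat. Your mCherry controls cannot exclude this, because it arises from the targeted cells.

1. Allow three days of acclimation and three of baseline, noting room temperature.
2. Give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg CNO in separate sessions.
3. Measure body temperature before injection and at 2 and 24 hours.
4. Plot energy expenditure hourly, since daily means can bury a brief dip. With gases in ml/h, kcal/h = (3.941 × VO2 + 1.106 × VCO2)/1000.
5. Repeat the feeding test at the lowest effective dose that spares both temperature and expenditure. That may be near 0.03 mg/kg, but your neurons could differ.

Eating less itself lowers RER, so also compare that dose with vehicle in daytime, removing food an hour beforehand. Base your claims on this dose and report higher ones separately. If no dose separates the effects, describe them together.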